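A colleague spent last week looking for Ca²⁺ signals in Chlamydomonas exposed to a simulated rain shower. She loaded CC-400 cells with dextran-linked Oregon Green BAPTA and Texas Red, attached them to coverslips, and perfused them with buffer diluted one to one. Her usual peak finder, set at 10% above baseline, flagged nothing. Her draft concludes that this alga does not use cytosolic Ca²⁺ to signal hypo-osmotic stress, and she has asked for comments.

CC-400 is wall-deficient, which makes it a poor basis for that conclusion. One might expect a cell without a wall to swell more and signal more strongly. In practice, such strains can give no spikes under a hypo-osmotic shock that excites half or more of walled cells. Their ready response to salt does not carry over to dilution.

She should repeat the work in a walled wild type such as CC-125. Two other settings could hide the response even there. Twofold dilution is too gentle, so she should switch abruptly to deionized water containing 50 µM CaCl₂. Her cutoff also exceeds the typical spike, which is around 6% with these dyes. She should record at 3-5 frames per second, divide each green/red ratio by its fitted baseline, and accept values above 1.03 lasting two frames or more, using unstimulated traces to gauge false positives.

The link to the wall rests on limited evidence, and its mechanism is unproven. She can image CC-400 in parallel and, if it remains flat, apply 120 mM NaCl to check that its dye works.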